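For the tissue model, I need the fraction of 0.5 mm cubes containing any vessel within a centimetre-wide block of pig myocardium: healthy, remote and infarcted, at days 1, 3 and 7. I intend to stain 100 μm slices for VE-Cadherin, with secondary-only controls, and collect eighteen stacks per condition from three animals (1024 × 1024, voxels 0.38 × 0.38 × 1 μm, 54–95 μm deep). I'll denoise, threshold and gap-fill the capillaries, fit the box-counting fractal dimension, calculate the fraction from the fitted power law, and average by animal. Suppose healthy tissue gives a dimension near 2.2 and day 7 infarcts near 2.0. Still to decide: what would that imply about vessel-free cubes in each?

Each stack is about 389 μm wide and under 100 μm deep, so a 500 μm cube lies beyond every measured scale. The calculation requires the fitted power law to continue that far.

Capillary beds do not behave that way. Healthy myocardial capillaries lie roughly 20 μm apart, so boxes beyond a few tens of micrometres are nearly all occupied and the slope approaches 3. A dimension of 2.2 mostly describes the transition from individual tubes to filled space. Extrapolated occupancy scales as box size to the power 3 − D: an illustrative 50% at 20 μm becomes an impossible 660% at 500 μm. A dimension of 2.0 makes occupancy rise faster still, potentially ranking infarcts as better vascularised.

In infarcts, empty cubes depend on contiguous avascular regions at least half a millimetre across, which small, thin stacks cannot size.

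The two dimensions therefore do not determine either fraction. Healthy tissue should have essentially no vessel-free cubes, from capillary spacing alone. Day 7 infarcts may have some in the necrotic core, but this needs direct measurement. Tile registered serial sections or cleared slabs at least 0.5 mm deep, sampled systematically across the block, and count occupied cubes.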